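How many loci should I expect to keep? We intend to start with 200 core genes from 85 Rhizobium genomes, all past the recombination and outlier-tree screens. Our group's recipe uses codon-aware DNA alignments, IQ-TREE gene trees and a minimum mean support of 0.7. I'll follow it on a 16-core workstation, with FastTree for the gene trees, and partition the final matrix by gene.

The answer turns on your changing the source of a score while leaving its acceptance limit alone. A limit is only as strict as the method feeding it, and a more generous method lets more through without the data being any better.

Here FastTree is the generous one. Among close bacterial relatives its SH-like supports average well above IQ-TREE's SH-aLRT values, even with both expressed from 0 to 1. Its fixed model probably fits less well and overstates support. As a rough guide from limited evidence, expect 180 or more survivors where the original recipe would leave around 100. You might take that for an unusually informative gene set, when the filter has almost stopped working.

To get the selection that the recipe intends, use 0.7 with IQ-TREE scores. Run `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on sixteen loci at a time, allowing about five times as long overall. For each tree, average all internal supports, zeros included, and divide by 100. Look at the distribution, apply the cutoff, and record the program and model along with the fraction kept.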